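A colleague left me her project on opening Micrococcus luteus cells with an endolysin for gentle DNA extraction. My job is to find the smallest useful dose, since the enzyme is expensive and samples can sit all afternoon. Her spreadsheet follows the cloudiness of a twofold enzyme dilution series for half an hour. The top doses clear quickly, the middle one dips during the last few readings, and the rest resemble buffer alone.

That late dip at the middle dose catches my eye. The trace was speeding up when recording stopped, which suggests the shoulder of a sigmoid. Dilution lengthens the lag, so lower doses might sit still beyond an hour and then clear perfectly well. Judging by her early slopes could make me waste enzyme.

What I need most is time. I will book the reader for three hours minimum and continue if anything is still falling. That figure comes from limited work on another enzyme, so my slowest curve will decide. I will start around OD 0.6, read each minute, shake every five, and carry untreated cells throughout.

After correcting for their decline, I will fit finished curves to OD = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with plateaus A1 and A2, midpoint t0 and width τ. Each dose gets a lag, t0 − 2τ, and a peak rate, (A1 − A2)/(4τ). Immediate drops get only a directly measured slope. Then I can choose the lowest dose that finishes within our afternoon.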